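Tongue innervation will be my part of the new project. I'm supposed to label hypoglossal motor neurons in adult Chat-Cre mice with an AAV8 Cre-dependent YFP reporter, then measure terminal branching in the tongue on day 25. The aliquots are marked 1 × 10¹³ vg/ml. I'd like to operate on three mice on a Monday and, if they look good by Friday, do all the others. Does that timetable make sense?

Friday is too early to judge. Nearby, in the ventrolateral medulla, AAV can cause sudden toxicity that only emerges two to three weeks after injection. It isn't established whether other regions are affected, so I should let my first three mice run the full course. I'll give them a cautious one-in-ten dilution, 1 × 10¹² vg/ml, and score their weight, activity and breathing against humane endpoints each day. The other surgeries can go ahead once those three reach day 25 in good health and immunostaining shows intact neurons and labeled tongue axons.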